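Call array CGH variants permissively, then filter on probe amplitude

When you call germline copy number variants on a custom Agilent CGH array, raising the ADM-2 threshold from 6 to 8 removes many false calls, but expect to lose about half the true ones, mostly those spanning two to five probes. That fraction counts unvalidated database matches as true, but independently confirmed variants vanish too.

The score grows roughly as absolute mean log2 ratio times the square root of probe count, divided by noise. A long, shallow artifact can therefore pass threshold 8 while a short, real variant fails. Sample and locus quality may also matter: a few poor hybridizations may supply the artifacts, and unreliable duplicated regions may explain many losses.

Run ADM-2 at threshold 6 without Fuzzy Zero, which also loses true calls. Keep intervals with at least two probes and an absolute mean log2 ratio above 0.3. Then require at least one third of the probes, or two in a three-probe call, to lie above +0.5 for gains or below −0.8 for losses. Expect this filter to keep about nine in ten true calls and remove about half the false ones. It can reject a real deletion, and it passes some short false calls that threshold 8 removes.

Next, inspect every profile, including rejected calls and uncalled regions, to find real variants the software misses. Grade candidates as likely, possible or unlikely, with a second trained reader. False calls can pass both filter and inspection, notably around RET, near a centromere, so confirm reportable variants independently. One workable method is qPCR.

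Aiming for a derivative log ratio spread of 0.2 or less, and rerunning with fresh or repurified DNA at 0.3 or more, is workable, though not shown to beat other limits.

This trade-off is known for one array design and patient group. It is not established for other designs or callers, or for mosaic or tumour samples, whose shallower shifts may fail the filter.

To keep threshold 8 or change system, first re-call typical-quality arrays at both thresholds, with and without the filter. Include about ten confirmed variants spanning two to five probes, found without relying on threshold 8. This shows what each setting misses, but not why. Keep 8 if it recovers every variant that 6 does. Otherwise use 6. If confirmed variants fail the filter, use it only to prioritize inspection.

If only trisomies or multi-megabase, non-mosaic imbalances matter, threshold 8 finds them, but keep the filter against long artifacts. If false calls cost much more than misses, combine 8 with the filter and confirmation. If small variants matter, use 6 with the filter, inspection and confirmation.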